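Enzyme kineticists naturally expect that, given enough trapping ligand, the rate at which they catch an enzyme's closed form is its closing rate. However, a mutation that impairs proton transfer can slow a reaction after the trap binds. The curves still fit and saturate beautifully, while closure is wrongly judged slow.

The difficulty is general. When an intervention reaches the detection process, its effect there can carry all the usual marks of a sound result.

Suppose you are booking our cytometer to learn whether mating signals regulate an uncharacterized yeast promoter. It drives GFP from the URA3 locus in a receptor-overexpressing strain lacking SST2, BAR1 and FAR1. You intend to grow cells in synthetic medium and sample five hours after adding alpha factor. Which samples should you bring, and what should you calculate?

Pheromone corresponds to the mutation, and the buildup of GFP to the trapping reaction. In this background, expect treatment to raise reporter per cell about three- to fourfold under any promoter, although the cells don't arrest. A smooth dose response and a requirement for Ste12 are as falsely reassuring as the kineticist's good fit, because the general rise shows both. You could report induction where there is none.

A kineticist can find a faster trap, whereas you need to measure the unwanted contribution. Bring PGK1 and TDH3 promoter fusions at URA3 and a reporter-free strain, each treated exactly like your test strain. We will set gates that include shmooing cells. Subtract the matched autofluorescence, divide by side scatter on a linear scale, and then take treated over untreated. Provided the constitutive controls land near one, a value clearly above or below one suggests regulation, which you should confirm with mRNA.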